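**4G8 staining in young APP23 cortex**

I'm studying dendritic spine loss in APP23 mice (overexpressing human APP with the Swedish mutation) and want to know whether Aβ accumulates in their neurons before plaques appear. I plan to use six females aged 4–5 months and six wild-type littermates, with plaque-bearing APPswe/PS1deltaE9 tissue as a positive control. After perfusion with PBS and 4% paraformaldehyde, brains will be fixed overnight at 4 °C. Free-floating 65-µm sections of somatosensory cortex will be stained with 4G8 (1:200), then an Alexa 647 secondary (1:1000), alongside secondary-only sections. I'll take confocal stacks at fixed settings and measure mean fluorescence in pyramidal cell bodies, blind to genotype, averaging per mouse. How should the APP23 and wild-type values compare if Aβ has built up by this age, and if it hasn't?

Let's follow one APP molecule in a pyramidal neuron. We see it made in the endoplasmic reticulum, passed through the Golgi and sent to the surface and endosomes, all the while carrying Aβ residues 17–24, the 4G8 epitope. Within roughly an hour or two it is cleaved, but its C-terminal fragments can retain that epitope, and any Aβ released is mostly secreted or degraded. Meanwhile, fresh APP keeps arriving. When we perfuse, fixative traps the precursor and its fragments in the cell body, where 4G8 can bind them.

Could that signal be small enough to ignore? We would need Aβ to far outweigh its precursors, but APP23 neurons make roughly seven times the normal amount of APP, so the reverse is likely. Our secondary-only sections cannot reveal this, and the plaques only show that the antibody works.

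We should therefore expect APP23 cell bodies to be clearly brighter than wild type whether or not Aβ has accumulated, so this comparison cannot answer our question. We should instead use antibodies specific for the cleaved Aβ40 and Aβ42 ends, co-stain for the APP C-terminus, and include APP23 mice given a BACE1 inhibitor. Genuine Aβ signal should fall with that treatment while full-length APP persists.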